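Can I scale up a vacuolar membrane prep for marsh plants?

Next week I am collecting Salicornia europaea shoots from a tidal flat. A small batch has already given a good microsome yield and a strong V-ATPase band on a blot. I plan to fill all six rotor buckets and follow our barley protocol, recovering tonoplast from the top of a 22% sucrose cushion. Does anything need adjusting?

Find out where your tonoplast bands before committing the harvest. In the related S. bigelovii, shoot tonoplast has an estimated density of 1.11–1.13 g/mL, equivalent to 26–31% (w/w) sucrose, so your cushion would let most of it through. Evidence from one species cannot settle what yours will do.

Make another small batch, adjusting the buffer to the sap's osmolality with sucrose and using the EDTA and magnesium levels you will keep for the big run. Give it about 14 hours at 100,000 × g and 4°C on a linear 20–45% gradient. Collect twelve equal portions and record their refractometer readings. Probe each for V-ATPase, plus plasma membrane, thylakoid, endoplasmic reticulum and mitochondrial markers.

Identify the portions holding most of the total V-ATPase, since enrichment alone says nothing about recovery. Then bracket them. If they span 27–30%, for example, layer 25% over 32% and recover the material between the layers. If the peak stays at the very top, your barley cushion may be suitable after all.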